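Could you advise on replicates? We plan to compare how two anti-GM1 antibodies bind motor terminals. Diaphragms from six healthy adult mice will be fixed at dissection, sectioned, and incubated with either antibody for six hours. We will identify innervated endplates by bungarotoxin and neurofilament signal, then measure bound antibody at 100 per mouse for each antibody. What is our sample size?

You are taking a stain as evidence of an intact structure, which can mislead if there has been a chance for breakdown. In cell tracking, for instance, a radioactive tag keeps showing on scans after its cells die. Likewise, six hours after anti-GM1 and complement in living mice, broken neurofilament can still stain, so preservation has to be scored by continuous branching.

That requires an injury before fixation. Your healthy terminals will be fixed before they meet either antibody, so neurofilament signal is a sound way to identify them.

Your sample size is six. Allocate sections from every mouse to both antibodies, average the endplate measurements for each antibody within each mouse, and analyse the six pairs.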